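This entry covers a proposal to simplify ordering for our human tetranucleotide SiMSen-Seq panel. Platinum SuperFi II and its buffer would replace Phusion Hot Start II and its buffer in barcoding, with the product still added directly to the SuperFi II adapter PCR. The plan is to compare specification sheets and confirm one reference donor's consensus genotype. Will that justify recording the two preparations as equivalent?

Matching specifications and genotypes is customary, but overlooks stutter. Both enzymes proofread and have binding domains, yet the SuperFi II barcoding system roughly doubles n−1 reads here.

1. Barcode 1 ng of the same single-source DNA with each system and use one adapter mix, so that only barcoding differs.
2. Measure stutter before and after consensus, because the gap survives consensus on average.
3. Count the fraction of reads assigned to STRs, because some products give almost none.
4. Keep the complete Phusion package unless the replacement matches it on both stutter and yield.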